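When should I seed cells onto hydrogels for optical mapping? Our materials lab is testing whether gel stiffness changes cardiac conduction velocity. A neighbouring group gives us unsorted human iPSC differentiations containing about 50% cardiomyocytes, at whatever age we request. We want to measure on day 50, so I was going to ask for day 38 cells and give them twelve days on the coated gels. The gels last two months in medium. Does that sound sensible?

Ask for day 15 cells and keep them on the gels for 35 days. Beyond about day 20, unsorted cardiomyocytes can lose much of their ability to reconnect after dissociation, and twelve days of recovery may still leave patchy conduction that you would blame on your material. Seed every stiffness on the same day, within days 12-18, and include a standard Matrigel surface for reference. The age limit rests on limited evidence and may differ on gels, so confirm that paced waves travel unbroken before you compare velocities.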